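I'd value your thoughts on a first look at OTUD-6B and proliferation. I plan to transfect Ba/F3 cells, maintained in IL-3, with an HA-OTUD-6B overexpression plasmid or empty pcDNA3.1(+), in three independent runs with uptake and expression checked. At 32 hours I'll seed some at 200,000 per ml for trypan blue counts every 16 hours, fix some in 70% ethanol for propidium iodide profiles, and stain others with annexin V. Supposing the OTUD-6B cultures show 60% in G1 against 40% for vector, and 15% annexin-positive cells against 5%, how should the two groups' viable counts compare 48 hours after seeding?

A rise in G1 from 40% to 60% suggests slower entry into S phase. If the other phases keep their length, the cycle becomes roughly one and a half times as long. Assuming your vector cells double about every 16 hours, that means three doublings in 48 hours against two with OTUD-6B. The extra annexin-positive cells push the same way, although one snapshot doesn't give a death rate.

Could the burden of making a tagged protein contribute, given that empty vector makes none? It could, and a catalytically inactive mutant would help if you later want to attribute the effect to deubiquitination. But cells that cycle more slowly and die more often accumulate more slowly whatever the cause, so it doesn't change this prediction.

I'd expect clearly fewer viable cells with OTUD-6B, with the gap widening over successive counts. As a rough estimate, vector cultures would reach 1.5 million per ml at 48 hours, and OTUD-6B cultures about half that.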